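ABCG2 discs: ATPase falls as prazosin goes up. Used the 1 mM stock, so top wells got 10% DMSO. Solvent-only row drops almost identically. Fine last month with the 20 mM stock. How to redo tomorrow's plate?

Go back to the 20 mM stock and hold DMSO at 0.5% in every well. Your solvent row shows that DMSO explains essentially all of the drop, and 0.5% still gets you to the same 100 µM top concentration.

- Make eight threefold dilutions in neat DMSO, starting at 20 mM, to cover 100 µM down to about 0.05 µM final.
- Dilute each 1:50 into assay buffer just before use, then add that as a quarter of the reaction, such as 12.5 µL in 50 µL. Treat neat DMSO identically for the basal wells.
- Check the top intermediate for cloudiness, since prazosin has limited solubility in salty buffer. If it precipitates, add the DMSO stock directly at 1:200 or drop that point.
- Use a fresh disc aliquot and run triplicates, including no-DMSO wells and a background with 1 µM Ko143 or your usual vanadate, at matched solvent.

If the 20 mM stock is gone and you can't remake it, use the 1 mM stock at 1% DMSO throughout and stop at 10 µM.

The solvent control should sit close to the no-DMSO wells, and the curve should resemble last month's. A dip remaining only at the highest prazosin concentrations can be real, as ABCG2 substrate curves are often bell-shaped.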